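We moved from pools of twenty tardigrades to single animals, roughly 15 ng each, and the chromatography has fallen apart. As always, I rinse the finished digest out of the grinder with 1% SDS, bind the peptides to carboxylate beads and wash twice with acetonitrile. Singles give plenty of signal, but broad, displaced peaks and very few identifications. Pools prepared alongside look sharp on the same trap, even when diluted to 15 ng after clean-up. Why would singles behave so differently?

The likeliest culprit is SDS carried through the clean-up. Beads cope with 1% SDS for a few hundred nanograms of peptide, but near 15 ng you can only count on about 0.1%. Each preparation gets the same rinse and probably retains a similar amount. Diluting a pool to 15 ng also dilutes that residue twentyfold, whereas a single delivers all of it. SDS coats the trap and column, shifting and broadening peaks, and your strong signal may be largely contaminants.

To confirm it, take an animal-free SDS rinse through the beads and add 15 ng of cleaned pool to the eluate. If that ruins the chromatography, the preparation is responsible. A parallel blank without SDS will distinguish detergent from grinder residue or stray beads. Run these last, ideally on an old trap.

For the next singles, I'd do the following:

1. Replace the SDS rinse with 0.02% dodecyl maltoside, which limits adsorption and elutes late. Use a grinder free of old SDS.
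2. If the digest buffer is otherwise LC-compatible, skip the beads. Acidify, spin out the cuticle fragments and desalt on the trap. Better still, disrupt and digest each animal in one low-bind tube, so that nothing needs rinsing.
3. If you keep the beads, try adding 0.01 to 0.1% polyethylene glycol (mixed sizes, 200 to 8000) before binding to limit adsorption. Gains may vary, so check on 15 ng of cleaned pool, keeping the trap.
4. If SDS must stay, cut it to 0.05% in the same volume, add washes with full resuspension in 95% acetonitrile, and move the beads to a fresh tube before elution.

Before running more animals, wash or replace the trap and check that a standard gives its usual retention times, because SDS can linger.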